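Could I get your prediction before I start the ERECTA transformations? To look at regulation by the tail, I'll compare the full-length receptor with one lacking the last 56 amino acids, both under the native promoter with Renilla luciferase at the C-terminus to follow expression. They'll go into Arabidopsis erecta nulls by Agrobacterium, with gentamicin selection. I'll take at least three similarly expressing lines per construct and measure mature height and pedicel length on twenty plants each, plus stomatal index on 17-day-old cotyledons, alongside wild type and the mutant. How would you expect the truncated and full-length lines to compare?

I'd expect them to look much the same, with both constructs bringing height, pedicel length and stomatal index close to wild type. The null should stand apart, with short stems, short pedicels and altered stomatal development.

My reasoning is that the last 56 residues are essentially the tail beyond the kinase domain. Removing them leaves the ligand-binding repeats, membrane span, juxtamembrane region and catalytic core, so the receptor should still bind its peptides, recruit its partners and signal. Tails can tune receptor kinases without being required for their activity, although that is the part of my prediction your experiment really tests.

Could the luciferase distort the comparison? It sits closer to the kinase in the truncation, but both receptors carry it, and rescue by the full-length fusion will show whether it is broadly tolerated. Matching expression across three or more lines also makes a dosage difference unlikely to mislead you. So I'd bet on rescue by both, with ordinary scatter among lines.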